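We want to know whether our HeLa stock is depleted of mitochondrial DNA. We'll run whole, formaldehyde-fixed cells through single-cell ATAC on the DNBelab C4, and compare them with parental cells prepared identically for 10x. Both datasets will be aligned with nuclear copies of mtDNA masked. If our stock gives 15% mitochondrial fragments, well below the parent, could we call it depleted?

Reads lost to mitochondrial lookalikes in the nuclear genome would be the common worry, but your masking handles those.

What concerns me is that one fixation feeds two different chemistries. Read counts reflect how readily DNA is copied as well as how much exists, and a preservative tolerated by one workflow can hamper another. Poor recovery then passes for scarcity.

On C4, formaldehyde-fixed cell lines give around 15% mitochondrial fragments without any depletion, possibly because crosslinks block the polymerase after encapsulation. Your result could therefore make a normal stock look depleted.

Run both stocks on C4, and fix both in methanol, because the 10x fixation transfers poorly. Give washed cells 10 minutes on ice in 1 mL of precooled absolute methanol, then wash in cold PBS before permeabilizing. Though the evidence is limited, expect roughly 60% in ordinary lines, with stronger transcription start site enrichment. If your stock still falls below its parent, confirm the copy number by qPCR on unfixed cells.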